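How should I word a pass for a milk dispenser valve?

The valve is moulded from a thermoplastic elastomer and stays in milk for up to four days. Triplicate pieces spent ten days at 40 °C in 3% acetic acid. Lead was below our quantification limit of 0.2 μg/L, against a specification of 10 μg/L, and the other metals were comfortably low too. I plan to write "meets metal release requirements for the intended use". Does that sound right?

That sentence would approve the valve for milk using evidence that covers only acidic, watery foods. Lead release from an elastomer can be more than a hundred times greater in 50% ethanol, the customary stand-in for milk, so even your fiftyfold margin could vanish. Nickel can also show up where acid revealed none. For now, write "passes for acidic, aqueous foods; dairy and alcoholic uses untested".

To finish the job, put fresh triplicates in 50% ethanol in polypropylene tubes, allowing 2 mL per cm² of total surface. Keep them at 40 °C for the full ten days, since lead may be invisible after one. Incubate ethanol blanks alongside and calculate their own quantification limits. Spike with ruthenium, make a tenfold dilution in 3.5% nitric acid, and remove the ethanol with 90 minutes of sonication at 70 °C. Make back up to volume for ICP-MS.

Then compare the larger of each metal's acid and ethanol values with your specification. Ethanol's likeness to milk is uncertain for these materials, so verify a failure in milk before scrapping stock.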